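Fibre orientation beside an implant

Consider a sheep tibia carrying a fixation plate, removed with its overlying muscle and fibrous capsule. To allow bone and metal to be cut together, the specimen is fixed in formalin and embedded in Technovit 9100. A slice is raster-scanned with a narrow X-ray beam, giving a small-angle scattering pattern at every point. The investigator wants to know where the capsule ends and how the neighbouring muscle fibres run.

The complete preparation determines which reflections can be used. After this embedding, the collagen D-period series may be entirely missing. The equatorial myofibril reflections, (1,0) and (1,1), can persist as broader peaks with spacings about 30% smaller. Mechanical strength is no guide to this outcome. Nor is ethanol treatment alone, which tends to erase muscle peaks while leaving some collagen orders.

Begin with the muscle. Divide the peak positions of unprocessed tissue by 0.7, which typically gives starts near 0.25 and 0.43 nm⁻¹. Windows left at native positions would miss these peaks. Refine the starts on summed equatorial sectors, then fit two Gaussians plus background at each point with generous bounds. Confirm a position ratio near √3 and scattering perpendicular to the fibres. Report d = 2π/q as a processed spacing.

Next, inspect summed meridional profiles at q = 2πn/D, with D near 64–67 nm. If no orders appear, outline the capsule by histology, since its collagen may still be present.

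These expectations rest on limited bovine evidence and need a pilot scan in sheep.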